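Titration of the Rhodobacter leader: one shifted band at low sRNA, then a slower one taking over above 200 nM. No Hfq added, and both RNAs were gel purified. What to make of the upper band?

My best bet is a second sRNA molecule binding to a weaker site on the leader, assuming the leader is the labelled RNA and held at trace concentration. A slower band that grows at the expense of the first fits that, although mobility alone doesn't establish stoichiometry. I'd consider these, in order:

1. The leader has a second site, perhaps exposed by the first binding event. GC-rich Rhodobacter RNA offers plenty of chances for incidental pairing. Mask the top site and look for weaker ones with IntaRNA, including short matches to the same sRNA bases, then block the candidate with an antisense DNA oligo or mutate it. The upper band should go while the lower one stays.
2. The sRNA dimerises at high concentration and binds as a dimer. Gel purification doesn't prevent this, and concentrated stocks encourage it. Heat each diluted RNA separately at 90 °C for a minute, chill on ice, then add magnesium and refold for 10 to 15 minutes at your binding temperature.
3. The association is nonspecific. This is less likely if the band is sharp, and it should fade with about 1 µg of yeast tRNA per 10 µl reaction.

One native gel should mostly separate these. Repeat the titration with freshly refolded RNA, with and without tRNA, and include an unrelated RNA of similar length at the top concentration. Alongside, run a trace of labelled sRNA with unlabelled sRNA up to 1 µM and no leader. A shift there around 200 nM points to dimers, whereas a lone monomer and a tRNA-resistant upper band favour a second site. If it remains ambiguous, lead(II) or RNase T1 footprinting at about 50 and 500 nM should show whether a second region becomes protected.

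For an apparent Kd of the first site, count both shifted bands as bound and fit the loss of free leader. I wouldn't give the upper band a biological role without testing it in cells. If you find a second site, mutate the two singly and together, since either may suffice for regulation. If both pair with the same sRNA bases, an sRNA mutation there breaks both duplexes, so rescue may need compensatory changes at both sites.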